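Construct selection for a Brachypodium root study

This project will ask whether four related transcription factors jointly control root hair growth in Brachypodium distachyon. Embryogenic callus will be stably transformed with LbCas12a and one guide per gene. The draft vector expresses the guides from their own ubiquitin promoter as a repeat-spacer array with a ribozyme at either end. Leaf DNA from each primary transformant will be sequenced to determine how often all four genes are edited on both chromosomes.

The main change to the draft will be a second vector in which every crRNA has its own ribozymes. Although Cas12a can release guides from an array unaided, the draft arrangement can give poor editing in stable rice lines, strong promoter notwithstanding. Combining a dedicated Pol II promoter with individually flanked guides makes four-target editing almost entirely biallelic in japonica rice transformed by Agrobacterium and cultured at 32 °C. Why the combination helps is unknown. Laboratories have had mixed results, and the benefit has not been established in Brachypodium, so our own data will settle the choice.

Construction. Four hammerhead–crRNA–HDV units will be assembled in tandem by Golden Gate behind the maize ubiquitin promoter, apart from the nuclease cassette. This will be the leading candidate. The draft array will carry the same four spacers and the same promoter, so that guide quality cannot be mistaken for an effect of layout.

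Transformation. One callus batch will be split between the vectors and handled under the same conditions. We will seek 30–60 independent events for each, since a ranking based on a few plants is unreliable.

Genotyping. Every target will be amplified and sequenced in every event. An event will count as a success only when both alleles are edited at all four loci. One remaining wild-type allele could mask the root phenotype if the genes are redundant.

Comparison. For each vector, successes will be divided by the total number of events genotyped. We will report the difference between these proportions and its uncertainty. Editing rates at single loci will be secondary.

Decision. Low success with both vectors will prompt single-guide tests and checks of the nuclease and temperature. Apart from that case, we will retain the draft array if it performs equally well or better, and accept the larger, individually flanked construct if it shows a clear lead.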